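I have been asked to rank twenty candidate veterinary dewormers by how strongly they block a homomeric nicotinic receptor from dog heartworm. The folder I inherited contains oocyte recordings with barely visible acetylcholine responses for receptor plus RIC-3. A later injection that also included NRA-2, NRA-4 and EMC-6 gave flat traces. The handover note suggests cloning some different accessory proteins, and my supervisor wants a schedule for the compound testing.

I cannot measure block without a dependable current, and I may already own the helper I need. Proteins that rescue a receptor separately can suppress it together, so those flat traces eliminate none of them. Before cloning anything, I will compare receptor plus RIC-3 with three groups that additionally receive only NRA-2, only NRA-4 or only EMC-6, recording side by side through day three. I will confirm the winner in another batch and accept a mixture only if it outperforms that winner. Since this behavior is known mainly from one receptor, my schedule stays provisional until then.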